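To measure how estradiol stimulates breast cancer cells, one doses cultures and follows their growth. In medium left unchanged for days, the response can nearly vanish, probably under the influence of accumulated secretions. Daily replacement helps to reveal it.

To measure glucose repeatedly on a nickel-based electrode, one inserts a gentle negative voltage between scans. Otherwise the readings sink, possibly because oxidised sugar coats the active sites. Both measurements seem to depend on disposing of the system's own output.

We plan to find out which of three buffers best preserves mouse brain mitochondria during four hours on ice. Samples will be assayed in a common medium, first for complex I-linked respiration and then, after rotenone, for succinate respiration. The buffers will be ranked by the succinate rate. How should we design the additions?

Consecutive reactions in one vessel let the first leave inhibitors for the second. Here the residue is probably oxaloacetate, which blocks complex II much as spent sugar may block nickel. Rates would fall, and a poor buffer might tie with a good one.

The opening substrates matter even after rotenone. α-Ketoglutarate with malate suppresses the succinate rate, whereas glutamate provides a disposal route for oxaloacetate through transamination. Open every run with 10 mM glutamate and 2 mM malate, and omit α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate, followed by about 1.5 µM rotenone and 10 mM succinate, and rank the resulting plateaus.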